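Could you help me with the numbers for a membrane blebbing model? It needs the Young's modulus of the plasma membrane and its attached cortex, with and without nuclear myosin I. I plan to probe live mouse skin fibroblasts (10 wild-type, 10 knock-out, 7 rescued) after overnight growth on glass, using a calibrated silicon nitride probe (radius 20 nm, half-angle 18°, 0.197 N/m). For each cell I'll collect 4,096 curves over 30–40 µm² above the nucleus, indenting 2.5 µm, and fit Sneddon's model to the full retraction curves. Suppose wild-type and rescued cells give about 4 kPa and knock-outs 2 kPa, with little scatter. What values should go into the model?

The first comparison is between the layer of interest and the depth probed. The membrane is about 5 nm thick and the cortex roughly 100–300 nm, so a 2.5 µm indentation goes about ten times deeper than both together. A spread fibroblast is only a few micrometres tall, and its nucleus usually lies within roughly a micrometre of the upper surface. Most of the travel therefore deforms the nucleus and surrounding cytoskeleton, with some stiffening from the glass.

For a 4 kPa incompressible sample, Sneddon's relation gives roughly 7 nN at 2.5 µm but only 45 pN at 200 nm. The cortical portion thus spans less than 1% of the force range and barely influences the fit. It also bends this cantilever by only about 0.2 nm, close to its thermal noise of roughly 0.15 nm, so refitting the shallow portion is unlikely to help. The cortex still bears some load at depth, but a homogeneous model cannot separate its contribution. Losing nuclear myosin I could plausibly alter either the nucleus or the surface, and rescue would reverse either change.

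Retraction adds a further bias, because unloading includes adhesion and viscoelastic hysteresis that Sneddon's model omits. Thousands of curves will make these errors reproducible without reducing them.

Neither 4 kPa nor 2 kPa should enter the model as the membrane–cortex modulus, and the twofold ratio cannot be transferred either. They are apparent moduli of the cell's nuclear region, showing a rescuable mechanical change of unknown location. Better inputs would come from approach curves limited to roughly 100–200 nm, using a 0.01–0.03 N/m cantilever with a rounded tip over thick cytoplasm away from the nucleus, interpreted with a layered model that includes tension. Tether pulling and micropipette aspiration would supply the membrane attachment and cortical tension that govern blebbing. Until then, the modulus should remain a free parameter for each genotype.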